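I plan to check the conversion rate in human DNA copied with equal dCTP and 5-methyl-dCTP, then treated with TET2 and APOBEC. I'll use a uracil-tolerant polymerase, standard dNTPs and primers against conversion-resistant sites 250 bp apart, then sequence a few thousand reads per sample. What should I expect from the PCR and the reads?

Best answer: The usual fear is that uracil will stall the polymerase, but you've chosen one that reads through it.

Your plan also resembles a less familiar problem, in which extensively rewritten DNA copies poorly under ordinary conditions. That is a concern when the enzyme must complete very long products. Converted templates of about 10 kb can fail with standard dNTPs, yet amplify when 5-methyl-dCTP is included in the PCR, for reasons unknown.

Your product is only 250 bp. Short stretches of enzymatically converted DNA are routinely amplified with ordinary nucleotides, and no need for the additive has been shown there. Expect a band of the intended size and, if the marking works, roughly 40–60% of cytosines read as T, in patterns that differ between templates. Go ahead with standard dNTPs and your enzyme's normal short-amplicon programme.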